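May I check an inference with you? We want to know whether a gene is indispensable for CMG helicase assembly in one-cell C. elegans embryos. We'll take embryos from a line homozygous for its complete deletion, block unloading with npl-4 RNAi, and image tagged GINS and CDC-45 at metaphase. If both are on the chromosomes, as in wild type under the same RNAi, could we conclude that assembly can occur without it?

Leftover protein is the usual objection, but neither these embryos nor their parents have the gene. You are also reading an early process late, which misleads when the answer lies in a difference that has since faded. Weak and strong T cell receptors, for instance, can reach the same marker level overnight. In your assay, missing mitotic CMG is ambiguous, because failed activation can mimic failed assembly, possibly through loss of inactive complexes. Separating those requires scoring GINS just after meiosis II.

Your supposed result, though, is presence. CMG retained in mitosis must have been assembled, and even slow assembly would answer your question. So yes, run the metaphase assay with matched imaging settings. If both subunits are retained, report that the gene is not essential for assembly.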